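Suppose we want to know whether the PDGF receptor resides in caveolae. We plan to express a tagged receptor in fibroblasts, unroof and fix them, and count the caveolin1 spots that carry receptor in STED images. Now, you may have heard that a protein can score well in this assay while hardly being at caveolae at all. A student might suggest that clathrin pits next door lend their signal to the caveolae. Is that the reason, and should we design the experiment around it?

The effect is real. On unroofed fibroblasts, an overexpressed dynamin2 mutant can overlap close to a fifth of caveolae, much like the caveolar protein EHBP1, although correlative electron microscopy finds it chiefly at clathrin sites. Your explanation, however, has not been demonstrated. Chance coincidence or sparse binding could also be responsible, so we want a design that works whichever is true.

Add clathrin as a third color to see whether the receptor sits there. Score caveolae individually, taking several hundred from several cells that lie far from clathrin. Try 150 nm, edge to edge, to begin with. Then score caveola-free patches of equal size, equally far from clathrin.

If caveolae do not clearly beat those patches, we report no detectable association away from clathrin and leave the overlap near it unresolved. If they do, neither neighbors nor chance explains the excess. We then stain the endogenous receptor and align STED images with platinum replicas, where caveolae are recognizable by structure. Given partial overlap, we call the receptor caveolar only with that support.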